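A hasty reader would take a strong reporter signal in cotton seedlings as proof that a promoter is normally active. But the bacteria and some wetting agents used to deliver the reporter also stimulate wound-responsive genes, so part of that signal may be the plant's answer to inoculation.

Similarly, someone seeing blistered BeHAPe cells might blame a poor culture. This human line, probably because of an unintended mutation, blisters when pipetted or put into fresh medium, making recording electrodes hard to seal. In each case, getting the specimen ready creates something that looks intrinsic.

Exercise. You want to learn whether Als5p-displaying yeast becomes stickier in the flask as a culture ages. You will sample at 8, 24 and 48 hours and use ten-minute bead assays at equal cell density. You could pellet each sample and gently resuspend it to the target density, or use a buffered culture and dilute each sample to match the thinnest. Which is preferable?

Solution. Adjusting density looks like bookkeeping, but one method puts live cells under mechanical stress, and a quick response to stress will be present in the reading. Pelleting matches the inoculation and the pipetting. Extra adhesion, probably from clustered Als5p, matches the wound signal and the blisters. Binding would read high, and since the increase need not be equal at every age, the trend could be distorted too.

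Choose dilution, because a single spin and gentle resuspension can raise initial adhesion about 1.7-fold without vortexing. Grow cells with 50 mM MOPS at pH 5.5, read density on an aliquot that you discard, and dilute gently with matching medium. Assay 1 mL directly, with one bead per ten cells. Should an exchange become necessary, validate it against uncentrifuged cells at each age.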